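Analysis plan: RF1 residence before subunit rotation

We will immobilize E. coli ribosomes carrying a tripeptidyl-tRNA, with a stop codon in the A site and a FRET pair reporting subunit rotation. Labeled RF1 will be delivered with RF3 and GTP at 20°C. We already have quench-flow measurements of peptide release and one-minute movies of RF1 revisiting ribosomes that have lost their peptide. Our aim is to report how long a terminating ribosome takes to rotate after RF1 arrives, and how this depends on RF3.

Time the first RF1 binding on ribosomes that still carry their peptide. These ribosomes pass through a slow activation step that RF3 cannot accelerate and that revisited ribosomes skip. Adding peptide release, about 0.5 s, to our existing dwells would predict a few seconds, whereas we should expect about 30 s.

1. Record new six-minute movies at 10 frames per second, aiming for dye lifetimes near 300 s. Hold the stage at 20°C, since activation takes under 1 s at 30°C.
2. Omit ribosome recycling factor, and analyze first and later bindings separately.
3. Titrate RF3 from zero to saturation and fit the mean waits to τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3]). Here ka is the activation rate, K is the RF3 dissociation constant, and k0 and k3 are rotation rates without and with RF3. Drop 1/ka for later bindings.
4. Fix k3 by timing rotation from productive binding of labeled RF3, because the plateau gives only 1/ka + 1/k3.

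We will report activation as a kinetic step, since its physical cause is unknown.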